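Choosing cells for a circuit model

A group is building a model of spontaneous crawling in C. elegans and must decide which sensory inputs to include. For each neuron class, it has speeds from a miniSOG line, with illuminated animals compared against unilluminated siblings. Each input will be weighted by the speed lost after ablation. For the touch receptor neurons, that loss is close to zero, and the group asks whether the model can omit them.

A zero weight is justified only if the unilluminated siblings crawled normally. Touch cell miniSOG can slow worms even in darkness, so the subtraction may erase a real input from the model. Before assigning weights, measure dark carrier speed minus that of dark, background-matched noncarriers, using undisturbed hermaphrodites on food. A deficit means that the weight remains unknown until a line with a normal baseline is tested. Because findings on this impairment differ among laboratories, measure the baseline directly instead of borrowing a correction.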